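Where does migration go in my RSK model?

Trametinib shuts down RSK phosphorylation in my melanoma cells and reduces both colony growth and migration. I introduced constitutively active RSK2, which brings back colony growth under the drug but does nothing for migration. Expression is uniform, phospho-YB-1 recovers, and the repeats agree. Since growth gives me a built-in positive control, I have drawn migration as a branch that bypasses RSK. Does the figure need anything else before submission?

Best answer: Put a question mark on that branch. Your control shows that the construct performs RSK2's jobs. RSK1 is still switched off, and if it drives migration, you would get exactly these data. Both phosphorylate YB-1, so that blot cannot distinguish the explanations, and neither can more repeats.

The most useful experiment is to silence each expressed RSK separately, confirm that its relatives remain, and score colonies and migration in parallel. Look for growth following RSK2 while migration follows another member. Combine the siRNAs if none works alone.

Also try two distinct RSK inhibitors without trametinib, and deplete the shared activators ERK1 and ERK2. Both approaches should slow migration if it runs through RSK, although ERK has many other targets. If everything points to one relative, test its active form under trametinib.

A bypass becomes the better model if migration survives verified inhibition of all RSKs, or stays low with all relevant isoforms restored. For now, write that active RSK2 was insufficient to restore migration.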